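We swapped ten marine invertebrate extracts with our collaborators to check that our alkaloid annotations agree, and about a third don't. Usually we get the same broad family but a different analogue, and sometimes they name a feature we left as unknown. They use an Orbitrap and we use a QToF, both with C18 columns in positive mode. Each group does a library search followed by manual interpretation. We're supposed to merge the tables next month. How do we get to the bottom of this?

Most likely you're both naming analogues more precisely than the spectra allow, with different libraries and collision energies tipping the choice.

1. Exchange mzML files and match about 20 disputed features by accurate mass and elution order. If precursor masses differ, check for mismatched peaks, adducts, bromine isotopes and in-source fragments.
2. Annotate each other's spectra blind, using one library. Disagreement on the same spectrum points to interpretation, so agree on diagnostic fragments. If disagreements vanish, suspect the libraries.
3. If names follow the instrument, run a shared extract at several collision energies and match precursor survival, since Orbitrap NCE and QToF eV aren't equivalent.
4. Check whether your unknowns simply lacked good MS/MS.

Merge with confidence levels and both original names, reporting unresolved features at family level. Settle important isomers by co-injecting standards.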